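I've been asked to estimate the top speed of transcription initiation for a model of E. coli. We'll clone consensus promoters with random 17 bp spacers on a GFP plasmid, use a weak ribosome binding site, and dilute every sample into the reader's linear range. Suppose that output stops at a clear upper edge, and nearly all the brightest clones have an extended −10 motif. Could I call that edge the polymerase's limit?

Detector saturation is the obvious objection, but the dilutions dispose of it. What bothers me is arguing from absence after a pool has been cloned. Sequences come through such steps with very different success, so something unseen may have been plentiful at the start. When plant transposon insertions are mapped by PCR, one end can give abundant reads and the other none, probably because local sequence affects amplification and alignment. Both ends exist all the same.

My unseen ends would be promoters whose hosts never grew. I would give the model too low a limit, and credit the motif with speed when it may have permitted survival.

So no, I couldn't. Libraries this close to optimal can shed most variants before there is anything to pick, and cutting translation even thirtyfold need not raise the apparent ceiling. Alongside consensus boxes, extended −10 motifs can lower output, probably by hindering polymerase escape. I'll make replicate assemblies with matched DNA and cells, including 15 bp spacer and promoterless libraries, then compare yields and sequence several dozen clones apiece. A colony deficit, with the motif enriched even in dim clones, would point to selection. The edge goes into the model only as a lower bound.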